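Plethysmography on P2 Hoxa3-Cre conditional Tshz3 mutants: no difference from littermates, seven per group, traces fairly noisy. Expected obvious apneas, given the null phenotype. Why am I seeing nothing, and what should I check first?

The likeliest explanation is that your conditional spares some of the cells responsible for the null phenotype. Nulls fail to breathe at birth, so reaching P2 already suggests a milder defect. Check the deletion and your genotype ratios first.

1. Deletion may be incomplete or miss the relevant cells. The null affects both ambiguus motor neurons and the embryonic parafacial oscillator, which your driver may cover unequally. If it is the r5/r6 transgene TgHoxa3-Cre, it misses caudal r6 as well as more caudal segments, so neurons in and beside the ambiguus can escape despite efficient deletion in r5. Stain for Tshz3 with Phox2b in both regions at about E15.5, and count ambiguus neurons, since a Cre reporter doesn't prove protein loss. If protein persists, use flox/null animals for mosaic deletion or Phox2b-Cre for missed populations.
2. You may be recording the mildly affected survivors. Compare mutant numbers with the expected ratio across all litters. If they are short, deliver at E18.5 and watch breathing begin.
3. Noise may hide a modest defect, though probably not frequent long apneas. Use a small, leak-tested chamber at 32 to 33°C, or head-out recording, and allow five minutes to settle. Score movement-free periods blind, defining apnea as at least two missed breaths. Seven per group will only reveal large effects.
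4. The deficit may need a challenge or fade after birth. Record at P0, with five minutes each of air, 8% CO2 and recovery, since parafacial defects tend to blunt the CO2 response.

If deletion is complete, ratios are normal and clean recordings still match, Tshz3 loss in this domain probably isn't sufficient, and Phox2b-Cre is the most informative next cross. Before ruling out r5/r6, test MafB-Cre, which covers all of r6, and confirm both drivers' caudal limits with a reporter, since these may vary.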